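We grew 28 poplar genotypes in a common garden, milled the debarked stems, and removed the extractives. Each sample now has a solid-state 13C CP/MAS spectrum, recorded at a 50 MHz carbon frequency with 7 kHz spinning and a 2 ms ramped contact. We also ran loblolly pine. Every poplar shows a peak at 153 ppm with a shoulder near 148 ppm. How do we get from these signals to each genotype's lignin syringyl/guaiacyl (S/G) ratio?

Most people would scale the pine spectrum to the 148 ppm shoulder, subtract it, and call the remainder S, since pine lignin is almost entirely G.

Consider where the intensity comes from. Each S unit contributes carbons 3 and 5 near 153 ppm, and each G unit contributes carbons 3 and 4 near 148.5 and 146.5 ppm. Call their total areas S and G. Softwood also has a shoulder near 153 ppm that hardwood G apparently does not match. If its scaled excess area is E, subtraction returns (S − E)/(G + E). This probably explains why subtraction ranks hardwoods roughly correctly but about halves their ratios and compresses the range.

To eliminate E, describe the poplar spectrum directly as a sum of peaks. Overlapping peaks can trade area by shifting or broadening. However, the same kinds of carbon occur in every genotype, so only their amounts should need to vary. The procedure follows from that.

1. Place pseudo-Voigt peaks, initially 90% Gaussian and 10% Lorentzian, at 153, 148.5 and 146.5 ppm, adding any overlapping neighbors.
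2. Take starting positions and widths from two-dimensional carbon correlation spectra of 13C-enriched wood. Failing that, widths from the pine and your most S-rich poplar are an untested substitute.
3. Fit one representative spectrum, allowing about 0.1 ppm of movement and small changes in width and shape.
4. Lock positions, widths and shapes, and fit all 28 spectra with only amplitudes free.
5. Calculate S/G = A(153)/[A(148.5) + A(146.5)] from the fitted areas. The two carbons per unit cancel, and equal cross-polarization efficiency is reasonable at your settings.
6. Repeat everything about seven times, with starting Gaussian fractions from 90% to 10%. Report the mean and standard deviation, expecting a spread of 0.1–0.2 that reflects fitting sensitivity rather than accuracy.

Expect much better agreement with HSQC NMR and pyrolysis mass spectrometry. Results differ among laboratories, so inspect residuals at both extremes and check several samples by HSQC, which is itself semi-quantitative.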